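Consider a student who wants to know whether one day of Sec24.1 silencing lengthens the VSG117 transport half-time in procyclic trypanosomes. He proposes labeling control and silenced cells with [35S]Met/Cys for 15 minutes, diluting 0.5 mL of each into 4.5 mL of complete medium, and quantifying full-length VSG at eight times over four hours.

The pulse labels full-length VSG, whose band fades as the protein is transported and cleaved.

**What will distort his curves?** After dilution alone, labeled VSG rises for about 30 minutes, hiding early loss and exaggerating half-times.

**Why does it rise?** Translation probably continues to build label into new VSG.

**What should he change?** Cycloheximide unmasks the loss and permits fitting. He should add it to both cultures as the chase starts, typically at 10–100 µg/mL, and fit once early samples show no increase in cell-plus-medium signal.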